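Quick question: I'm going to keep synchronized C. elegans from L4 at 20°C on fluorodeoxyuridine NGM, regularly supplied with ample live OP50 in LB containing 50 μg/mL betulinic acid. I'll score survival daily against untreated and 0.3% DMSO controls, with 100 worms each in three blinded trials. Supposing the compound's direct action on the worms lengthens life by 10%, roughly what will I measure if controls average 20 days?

A 10% gain on 20 days is two days, so the question is whether anything in your setup would hide or inflate it. If you got a misleading number while both control groups looked healthy, I would look first at the time the compound spends with live bacteria, because neither control tests that step.

The bacteria could, in principle, consume or transform it. To erase the effect, they would have to remove most of it between feedings. But betulinic acid is a stable pentacyclic triterpenoid that E. coli is not expected to use as food, and you are regularly supplying more. It could also change the lawn, since weaker bacterial growth can itself lengthen worm life. That would need appreciable antibacterial activity, whereas the outer membrane and efflux pumps make E. coli quite resistant to bulky hydrophobic compounds like this. With ample food, I would not expect either route to shift survival by anything near two days.

The other unseen step is delivery. Betulinic acid dissolves poorly in water, so some will be particulate or bound to bacteria. However, that keeps it in the lawn that the worms eat, and your assumed 10% is already the effect of the dose as delivered. Mixing the suspension well before each application should keep it consistent.

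You should therefore measure a mean of about 22 days, against about 20 in the DMSO control, which is the right comparator and should be close to the untreated group. Assuming a lifespan SD of roughly four days, the difference has a standard error of about 0.6 days per trial and 0.3 days across all three, before any variation between trials. Expect individual trials to show gains of roughly one to three days, with the combined result clearly detectable and near 10%.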